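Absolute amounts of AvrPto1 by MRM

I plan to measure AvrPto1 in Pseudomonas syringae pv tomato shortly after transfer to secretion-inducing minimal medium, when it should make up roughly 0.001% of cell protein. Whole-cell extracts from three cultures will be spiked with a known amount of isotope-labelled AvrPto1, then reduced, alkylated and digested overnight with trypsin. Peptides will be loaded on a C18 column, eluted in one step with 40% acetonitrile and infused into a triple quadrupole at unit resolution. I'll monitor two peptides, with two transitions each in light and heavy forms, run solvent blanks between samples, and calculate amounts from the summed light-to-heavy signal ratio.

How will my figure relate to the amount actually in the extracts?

I'm adding labelled protein before processing, so incomplete digestion, side reactions from alkylation and losses on tubes or C18 should affect both forms alike. Unlabelled protein in the standard could inflate the light signal, but that should be minor with a highly enriched spike near the endogenous level.

What else do the trypsin and column do, though? Trypsin turns the whole proteome into something like a hundred thousand peptides, and one step of 40% acetonitrile releases most of them together. Infusion then gives me no retention-time separation. Each unit-resolution precursor window will admit many unrelated peptides, often hundreds or thousands of times more abundant than my target at ten parts per million. Even their minor fragments could match or exceed its signal. The heavy standard corrects for ion suppression but not for this added signal. Solvent blanks lack these peptides, and summing transitions hides their disagreement.

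I therefore expect my figure to overestimate AvrPto1, possibly many times over, and largely reflect background. If the heavy channels are swamped too, the ratio will say little about either form. I need gradient LC-MRM, perhaps with prior enrichment, requiring coeluting light and heavy peaks with matching transition ratios. An avrPto1 deletion extract would reveal the remaining background.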